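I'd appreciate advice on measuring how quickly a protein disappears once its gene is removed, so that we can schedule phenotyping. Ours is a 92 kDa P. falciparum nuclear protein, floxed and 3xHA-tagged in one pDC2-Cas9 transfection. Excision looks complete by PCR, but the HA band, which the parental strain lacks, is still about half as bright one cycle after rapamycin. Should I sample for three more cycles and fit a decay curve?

Hold off on the extra cycles, because your protein may already be gone. These plasmids often encode 3xHA-Cas9, which can stay expressed and yield a 168 kDa band plus another around 95 kDa. If the latter merges with an equally bright target, full depletion looks like a halving. Your parental lane contains no Cas9 and cannot distinguish these explanations.

1. Confirm the tag on the plasmid map, and inspect your uncropped blot near 168 kDa.
2. If Cas9 has HA, rerun stage-matched parent, DMSO and rapamycin samples with a line expressing the same Cas9 but no other HA protein. That lane must show full-length Cas9. Spread the 90–100 kDa region well.
3. Look for a band that neither control has and that excision removes. Leave out shared bands that ignore rapamycin.
4. Seek support from plasmid PCR and anti-Cas9, since the fragment's origin is inferred. The antibody may not recognise it.

Then time the loss of the identified band alone. If you cannot separate it, use a target-specific antibody or a confirmed Cas9-free clone.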